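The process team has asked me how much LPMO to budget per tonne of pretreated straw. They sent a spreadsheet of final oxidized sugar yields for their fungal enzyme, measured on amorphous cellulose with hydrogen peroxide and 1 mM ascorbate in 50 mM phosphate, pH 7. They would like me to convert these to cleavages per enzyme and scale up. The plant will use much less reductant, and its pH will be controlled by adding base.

Final yields like these arise from an enzyme being reduced, cutting around twenty times, being reoxidized and being reduced again, until it dies or a reagent runs out. Phosphate can interfere twice in some LPMOs, slowing copper reduction about tenfold and bringing inactivation forward. If it shortened this enzyme's life, I would overbudget. Yet generous ascorbate and accessible cellulose could also hide a reduction limit that straw will expose. No single factor can fix the spreadsheet.

I need the following before I calculate a dose.

1. I will match phosphate, MOPS and Bis-Tris for pH and temperature, with MOPS as the reference.

2. I will screen 0–500 mM phosphate in MOPS with 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂, reading initial slopes at 469 nm. That flags inhibition without establishing slower cellulose cleavage.

3. Most importantly, I will collect whole progress curves in each buffer with 100 µM ascorbate and 50–100 µM H₂O₂, diluting enzyme toward 50 nM to resolve initial rates.

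4. At any plateau with leftover peroxide, I will add fresh enzyme. Renewed consumption indicates inactivation, so product per original enzyme then estimates lifetime turnover.

5. I will vary ascorbate across 25–800 µM and substrate separately. A buffer difference that grows as either drops suggests limiting reduction. I distrust the highest ascorbate yields, since copper from damaged enzyme can make extra peroxide.

6. Given access to anaerobic stopped-flow fluorescence, I will take k_red from the slope of observed rate constant against ascorbate. I want k_red × [ascorbate] well above v/n, the turnover rate per enzyme divided by cleavages per reduction.

Lifetime turnover will set the minimum dose, and initial rate will inform residence time. The phosphate evidence covers very few enzymes at one pH, and MOPS might itself be protective, so I will confirm both numbers in actual straw liquor.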